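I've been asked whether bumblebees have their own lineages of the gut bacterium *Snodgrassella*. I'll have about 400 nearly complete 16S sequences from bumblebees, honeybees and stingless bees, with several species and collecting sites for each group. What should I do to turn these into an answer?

One tree could overstate things. In large *Endozoicomonas* 16S sets, likelihood, parsimony and Bayesian trees disagree on roughly two-thirds of their splits, even within one gene copy type, although several host-specific clades persist. Whether *Snodgrassella* behaves similarly is open, so I'll measure it.

If its genomes show divergent 16S copies, I'll keep the dominant type, an unproven precaution. I'll run all three methods on one alignment, calculate the fraction of unshared splits, and take their strict consensus. I'll call a clade bumblebee-specific only if every tree contains it and it holds only bumblebee sequences, across several species and sites.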